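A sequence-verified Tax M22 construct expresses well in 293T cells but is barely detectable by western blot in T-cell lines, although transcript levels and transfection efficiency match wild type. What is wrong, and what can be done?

Most likely M22 protein is less stable in T cells. With transcript and delivery matched, the loss is downstream of the RNA. NF-κB activity can help sustain Tax protein in T cells, and M22 (T130A and L131S) cannot activate the pathway. Its impaired dimerization could also speed turnover. Expression in 293T cells can hide such a defect. The other candidates are loss into the insoluble pellet and, less likely given your 293T signal, weaker antibody recognition that only matters at low abundance.

Check extraction first, because it takes one blot. Lyse equal numbers of wild-type and M22 cells directly in hot SDS sample buffer about 24 hours after transfection, shear the DNA, and run them beside your usual supernatant and pellet. If M22 reappears, simply change your lysis method. On the same gel, probe dilutions of both 293T lysates with your antibody and one against another epitope or a tag. If the mutant to wild-type ratio differs, switch antibodies.

Tax's dependence on NF-κB may not hold in every line, so if M22 is still low, check whether constitutively active IKK2 restores it. To test degradation, treat with 10 µM MG132 for four to six hours, with 100 nM bafilomycin A1 in parallel to test lysosomal turnover. Preferential recovery of M22 with either supports degradation. You can confirm that with a cycloheximide chase at 50 µg/mL over eight hours, provided the starting band is measurable. Keep MG132 and active IKK2 out of functional experiments, since both alter NF-κB activation themselves.

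For an unstable protein, the practical fix is to match protein levels. Try two to four times more M22 plasmid while titrating wild type down, keeping total DNA constant with empty vector. Moving both to an EF-1α promoter often helps detection in T cells, though the gap is likely to remain, and harvesting earlier may catch more protein. Confirm that M22 activates an HTLV-1 LTR reporter comparably to wild type, as it should retain CREB activity, but match levels by blot, since this reporter can look normal with little Tax.

If you cannot match levels, try G148V, another NF-κB-defective mutant, or use wild-type Tax with the IκBα super-repressor. Both may lower Tax for the same reason, so blot these too. Until Tax protein is matched, a missing response does not show that the target requires NF-κB.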